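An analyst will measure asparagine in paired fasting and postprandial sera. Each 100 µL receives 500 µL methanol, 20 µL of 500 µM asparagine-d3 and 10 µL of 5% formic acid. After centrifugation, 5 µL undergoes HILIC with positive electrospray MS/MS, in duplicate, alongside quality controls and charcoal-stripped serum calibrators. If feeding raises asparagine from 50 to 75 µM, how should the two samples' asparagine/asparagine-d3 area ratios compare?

Each tube receives 10 nmol of asparagine-d3, while 100 µL of serum supplies 5 nmol of asparagine when fasting and 7.5 nmol after feeding. Both forms then share the same dilution, precipitation losses and injection, giving molar ratios of 0.50 and 0.75.

Feeding changes the serum matrix and could alter ion suppression. To distort the comparison, however, it would have to suppress analyte and standard differently. Their retention difference on HILIC should be small relative to the peak width, so suppression should largely cancel, leaving an error far below the 50% rise.

Loss of label or deamidation is another possibility. The usual d3 label is carbon-bound and does not exchange appreciably in methanolic extract containing only about 0.08% formic acid. Conversion to aspartate is also negligible during ordinary cool handling and would affect both forms alike.

Overlapping signals could compress the difference, but natural asparagine contributes well under 1% at three mass units above its main ion. Ornithine shares its nominal precursor mass, yet is readily distinguished by retention and product ions.

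The postprandial area ratio should therefore be about 1.5 times the fasting ratio, approximately 0.75 versus 0.50 if labelled and unlabelled transitions respond equally. Any constant response difference would scale both values, be absorbed by calibration and leave the 1.5-fold relationship intact.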